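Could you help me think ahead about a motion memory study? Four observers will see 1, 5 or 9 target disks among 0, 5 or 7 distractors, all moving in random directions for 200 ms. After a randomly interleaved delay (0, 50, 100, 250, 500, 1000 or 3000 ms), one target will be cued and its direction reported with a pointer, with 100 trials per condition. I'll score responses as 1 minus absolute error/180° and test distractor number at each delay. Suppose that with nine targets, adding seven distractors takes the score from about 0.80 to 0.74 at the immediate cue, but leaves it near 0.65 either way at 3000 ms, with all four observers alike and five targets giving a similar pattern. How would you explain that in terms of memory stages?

Let's first mark chance on the board. Random pointing gives a mean error of 90°, or a score of 0.50. Could a floor be hiding the late distractor effect? We would need scores close to that, but 0.65 means a 63° error. With 400 trials per condition, the trial-level standard error is roughly 0.015, so we are well clear of guessing and have room to fall.

A subtler possibility is that everything shrinks proportionally. Distractors initially remove a fifth of the above-chance score, from 0.30 to 0.24. The same fraction at 3000 ms would cost 0.03, against a rough standard error of 0.02 for one difference. That single comparison can't exclude it, but agreement at five targets makes it less likely, and the 1000 ms data will help.

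What else might the display and response do? The cue or pointer could mask the motion trace, and remembered positions could drift, making us report the wrong disk. But cue and pointer are common to both distractor conditions, and more late confusion with distractors would widen the gap. Interleaving also prevents observers from encoding differently for each delay.

So we can reasonably read this as distractors costing us at an early, high-capacity stage, with little further cost in visual short-term memory. If we crudely treat responses as either perfect or guesses, the immediate scores correspond to about 5.4 directions without distractors and 4.3 with them, while the late score corresponds to 2.7. Distractors degrade encoding or readout of the sensory trace, but enough targets survive either way to fill the smaller, durable store, and selection largely keeps distractors out of it. Once the sensory trace fades, that store sets performance and the curves converge. We should test the distractor-by-delay interaction directly and use the intermediate delays to locate the transition, probably within the first second.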